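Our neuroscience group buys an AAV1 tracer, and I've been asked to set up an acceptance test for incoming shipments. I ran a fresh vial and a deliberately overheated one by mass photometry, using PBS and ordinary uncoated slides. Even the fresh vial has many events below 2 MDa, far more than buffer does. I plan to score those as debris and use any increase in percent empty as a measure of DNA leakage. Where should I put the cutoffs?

Hold off on cutoffs, because you could reject good vials. With rAAV8, intact capsids bouncing on and off glass are accompanied by apparent debris that buffer never shows. Heating suppresses it by making VP1/VP2-containing capsids stick, so damaged material can score better.

Check whether AAV1 behaves similarly. Keep negative masses, calculate unbinding/(binding + unbinding) for capsids across conditions, and see whether both positive and negative low-mass counts follow it. Score debris only after ultracentrifugation confirms it, and challenge genome-sized peaks with nuclease. Your leakage score needs an internal standard or verified empty-free vector, because losing full capsids also raises percent empty.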